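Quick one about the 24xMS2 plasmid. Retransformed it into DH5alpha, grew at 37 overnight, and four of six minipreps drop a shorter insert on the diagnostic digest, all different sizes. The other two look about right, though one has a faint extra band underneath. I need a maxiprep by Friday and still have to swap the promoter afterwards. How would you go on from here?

The repeats are recombining, which is common in DH5alpha at 37 °C. Take the miniprep with the clean, correct digest and retransform it today into NEB Stable or Stbl3, growing at 30 °C. Drop the one with the faint band, as it's probably a mixture.

Tomorrow, pick six small colonies, since deletions often outgrow the full-length plasmid. Miniprep part of each culture and digest with enzymes cutting close to the array, running the original stock alongside on a 1.5% gel. Seed the maxi from a correct starter, grow at 30 °C, and harvest before it saturates. Allow about four days, make a glycerol stock, and digest the final prep too. Whole-plasmid long-read sequencing helps catch the loss of a loop or two.

If you can't get the strain in time, screen fresh DH5alpha colonies at 30 °C and grow two independent maxis. If none are clean, return to the original stock.

Start the promoter swap in parallel, because the good miniprep should supply enough DNA. Use restriction and ligation, avoiding PCR across the repeats, and transform into the stable strain. If the promoter sites are awkward, build the new backbone first and move the array in last. If only the final construct needs a maxi, save it for that, though Friday would be tight.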